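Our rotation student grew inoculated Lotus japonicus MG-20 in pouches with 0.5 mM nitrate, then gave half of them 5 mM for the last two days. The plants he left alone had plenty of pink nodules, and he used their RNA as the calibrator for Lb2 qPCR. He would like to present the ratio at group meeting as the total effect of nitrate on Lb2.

Pink nodules do not show that the calibrator is unrepressed. Two days at 0.5 mM can roughly halve Lb2 transcripts, and such a baseline would halve his apparent fold repression. Longer exposure is less well understood and needs its own group to assess.

For now, he should label the slide "low versus high nitrate". To get the total effect, he should raise inoculated plants without nitrogen for four weeks, give separate groups 0, 0.5 or 5 mM nitrate for two days, harvest together, and calibrate against 0 mM.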